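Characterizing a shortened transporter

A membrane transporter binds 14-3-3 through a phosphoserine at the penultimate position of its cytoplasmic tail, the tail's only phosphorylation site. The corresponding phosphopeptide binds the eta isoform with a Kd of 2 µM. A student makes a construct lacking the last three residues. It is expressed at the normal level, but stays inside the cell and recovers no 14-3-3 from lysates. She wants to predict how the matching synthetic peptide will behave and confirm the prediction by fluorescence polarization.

She should expect no measurable specific binding. Cellular assays can exaggerate an affinity defect when a mutation keeps the phosphorylated serine but changes a neighbour. Such a mutation may hinder the kinase as well as 14-3-3, so a synthetic peptide with the phosphate already installed can still bind well. Here, however, removing three residues removes the serine itself. There is no phosphate for synthesis to restore, and the straightforward reading of the cell results stands. She can confirm it in five steps.

First, obtain the parent phosphopeptide, the unphosphorylated parent and the shortened peptide. Give them the same starting residue and the same N-terminal fluorescent label, and leave their C-termini free, as in the protein.

Second, hold each peptide at about 10 nM and add purified 14-3-3 eta from 1 nM to about 100 µM. Eta generally binds strongly, which makes a negative result more informative than one obtained with sigma alone. Let the mixtures equilibrate and read them under identical conditions.

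Third, fit the parent data to signal = baseline + amplitude × P/(Kd + P), where P is the protein concentration, and add points around the fitted Kd. A value near the known 2 µM shows that the protein and assay are working.

Fourth, compare the shortened peptide with the unphosphorylated control. Both should stay near baseline. A small shared rise at the highest concentrations can reflect viscosity or nonspecific association and should not be fitted as a binding curve.

Fifth, if the two traces match, report no detectable binding up to 100 µM protein, naming the isoform and method. A flat trace does not support a numerical Kd.

She has no reason to scale the mutant's affinity from the parent's or to compare their phosphorylation rates. Loss of the site is enough to explain the failed pull-down.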